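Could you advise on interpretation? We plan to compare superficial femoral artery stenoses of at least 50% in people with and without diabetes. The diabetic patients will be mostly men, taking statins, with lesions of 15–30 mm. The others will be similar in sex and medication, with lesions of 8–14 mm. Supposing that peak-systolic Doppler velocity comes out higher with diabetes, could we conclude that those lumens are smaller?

You would be inferring one dimension from an indirect signal, in groups that differ in another dimension too. If both affect the signal, the second gets credited to the first. Microscopists meet this when measuring height with a hovering pipette. Its clearance depends on surface charge, so a weakly charged film on a strongly charged support can read too thick.

Your extra variable is lesion length. If it raises velocity, diabetes would appear to shrink the lumen even with identical areas in both groups.

That direction comes from internal carotid stenoses of at least 50%, where, from about 7 mm, longer lesions can show higher velocities at a given area. Resistance arguments predict the reverse, and the mechanism is unknown. Results are mixed even in the carotid, so in the femoral artery this is only a suspicion.

To settle it, record the total length of every narrowing. In a subset spanning both groups, obtain angiographic length and intravascular ultrasound area. Fit velocity against length divided by area, with your own coefficients, and see whether this beats area alone. Until you have checked, or the difference persists between lesions of matching length, report faster jets without claiming smaller lumens.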